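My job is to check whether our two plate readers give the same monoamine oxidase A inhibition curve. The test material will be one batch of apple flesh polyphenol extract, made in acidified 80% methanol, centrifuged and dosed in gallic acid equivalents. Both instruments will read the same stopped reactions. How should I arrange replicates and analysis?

Those dose units label a mixture by one constituent, and that constituent looks too potent whenever its companions are active too. This extract should contain thaumatin-like protein, whose fraction inhibits the enzyme, so I couldn't credit polyphenols without separating it.

But that error needs a conclusion about what causes the inhibition, and mine concerns only the instruments. They will see the very same wells, so whatever the protein does is common to both.

I'll use the extract as it is. I'll prepare plates on four days, with triplicate wells, alternate which reader goes first, and examine the paired differences in log IC50 against a tolerance chosen beforehand.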